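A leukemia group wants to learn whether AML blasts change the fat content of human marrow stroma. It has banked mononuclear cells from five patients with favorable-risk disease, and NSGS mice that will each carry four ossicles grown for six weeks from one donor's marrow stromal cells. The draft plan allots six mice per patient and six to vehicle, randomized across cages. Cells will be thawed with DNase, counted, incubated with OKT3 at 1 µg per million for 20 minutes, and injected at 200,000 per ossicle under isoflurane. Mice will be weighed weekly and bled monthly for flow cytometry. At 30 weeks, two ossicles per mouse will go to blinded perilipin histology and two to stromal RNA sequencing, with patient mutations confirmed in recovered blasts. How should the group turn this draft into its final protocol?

Favorable-risk AML often engrafts poorly, but human stroma, the NSGS cytokines, direct injection and a 30-week course all work in its favor. Outgrowth of residual normal cells is addressed by confirming patient mutations. A single stromal donor limits generality without biasing the comparison, and four ossicles per mouse pose no difficulty provided the analysis nests them within mouse and patient.

The weaker step is the OKT3 incubation. The antibody does little to kill T cells in the tube. It coats them, and the shortcut works with intravenous grafts largely because coated cells pass through the circulation and are cleared by phagocytes in the liver and spleen. Cells placed directly in an ossicle may escape much of that clearance, though laboratories report mixed results on whether OKT3 fails more often by this route. They would also sit tightly packed among Fc-receptor-bearing monocytes and blasts, conditions in which OKT3 can activate T cells. Even at 5% of the inoculum, each ossicle would receive 10,000 of them, next to stroma from an unrelated donor.

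How many would survive is uncertain, but 30 weeks gives a few cells ample time to expand. Overt graft-versus-host disease could cost animals before the endpoint. A local reaction would be more misleading, because interferon gamma and TNF can suppress fat formation and reshape stromal transcription. Vehicle mice receive no T cells, so the difference would be credited to the blasts. Finding mutant blasts would not exclude this, and weights and blood samples could look normal while it happened inside the ossicles.

The final protocol should replace the OKT3 incubation with magnetic CD3 depletion after thawing, checking residual T cells by flow cytometry and counting the 200,000 cells afterward. It should also add human CD3 staining to the ossicle histology, read blind alongside perilipin, so that any infiltrated graft is identified before its fat content is attributed to leukemia. The rest of the draft can stand.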